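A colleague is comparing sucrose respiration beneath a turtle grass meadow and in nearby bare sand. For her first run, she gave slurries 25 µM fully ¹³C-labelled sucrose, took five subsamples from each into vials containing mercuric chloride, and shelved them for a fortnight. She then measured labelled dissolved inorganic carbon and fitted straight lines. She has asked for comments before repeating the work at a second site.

Freeze an unpoisoned aliquot alongside every vial, starting at time zero, and measure the labelled sucrose left in it. Mercuric chloride can fail even at high doses, letting cells make ¹³CO₂ on the shelf and distort either slope.

Multiply the drop in labelled sucrose by its twelve carbons. If a vial's ¹³C above natural background exceeds that amount beyond the combined measurement error, leave it out and report the exclusion. This catches large failures, though it may miss small ones. The first run has no such record, so its rates should remain provisional.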